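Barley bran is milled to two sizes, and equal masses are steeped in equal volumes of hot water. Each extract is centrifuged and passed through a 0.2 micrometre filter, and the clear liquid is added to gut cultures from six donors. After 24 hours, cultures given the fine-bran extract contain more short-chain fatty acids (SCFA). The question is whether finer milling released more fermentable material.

A fine-minus-coarse SCFA difference is roughly a nutrient term plus a particle term. The latter arises when cultures contain solids, since even inert ones can modestly boost production, finer ones most, despite 24 hours in 5% glucose. Reports are mixed, so with solids present you would check using beads of varied size and mass in sugar-containing medium.

Here, filtration removed the bran before inoculation. The particle term is therefore zero, and beads are unnecessary. Fit SCFA ~ milling size + (1 | donor), and read a clear increase as evidence of more fermentable material in the extract.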